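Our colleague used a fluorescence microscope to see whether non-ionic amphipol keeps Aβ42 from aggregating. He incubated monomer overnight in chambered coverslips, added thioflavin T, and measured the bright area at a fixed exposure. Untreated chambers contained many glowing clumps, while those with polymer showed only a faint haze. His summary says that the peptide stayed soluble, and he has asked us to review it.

The conclusion goes beyond the data, because these pictures depend on dye binding just as a plate reading does. In this amphipol, Aβ42 monomer can produce many fibrils that scarcely light up. The polymer may mask their binding grooves, although that explanation is unconfirmed. A chamber would also look dark if it held oligomers assembled in detergent and then transferred to amphipol, which do remain fibril-free. His measurement can hardly separate these outcomes, and his starting material makes hidden fibrils a real possibility.

He should repeat the incubation and sample both conditions together for negative-stain electron microscopy once the control has fibrils. A reasonable preparation is about 15 μM peptide, left for a minute on glow-discharged carbon and stained with 0.75% uranyl formate. He should inspect several fields, using polymer alone as a reference. Numerous fibrils in the dim sample would overturn his summary, whereas finding none would support suppression.

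This behavior is documented only under narrow conditions, so neither result should be assumed. Meanwhile, the summary should say that staining was weaker.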